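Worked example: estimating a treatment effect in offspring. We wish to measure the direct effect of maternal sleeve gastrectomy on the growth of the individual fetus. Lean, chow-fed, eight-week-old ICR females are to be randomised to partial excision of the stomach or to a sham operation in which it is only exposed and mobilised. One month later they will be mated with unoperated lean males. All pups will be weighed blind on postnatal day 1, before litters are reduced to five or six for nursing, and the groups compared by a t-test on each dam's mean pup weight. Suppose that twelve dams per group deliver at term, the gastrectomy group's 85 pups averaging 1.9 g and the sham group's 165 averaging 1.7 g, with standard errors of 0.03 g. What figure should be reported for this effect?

The subtraction gives 0.20 g in favour of gastrectomy, with a standard error of about 0.04 g, and the dam is the right unit. But consider what else the procedure did. Anaesthesia, laparotomy and stomach handling are shared with the shams and have had a month to wear off. The excision can also alter intake, nutrient absorption and hormones, and through them ovulation and embryo survival. Your counts show such an effect: 85 pups from twelve dams is 7.1 per litter, against 13.8 in the shams.

That matters because fetuses in smaller litters share the maternal supply among fewer competitors and grow larger. Reducing the litters after weighing does nothing to remove this. A slope of only 0.03 g per additional littermate, over a gap of 6.7 pups, would explain the whole difference, and a rough expectation for mice is a few hundredths of a gram. At 0.04 g per pup, the direct effect would be about −0.07 g, reversing the sign.

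Weighing on day 1 adds a related problem. Pups in small litters may get more milk, and weak pups may be eaten before they are counted. Both would favour the gastrectomy mean, although I would expect them to matter less than the near halving of litter size.

You should not report +0.20 g as the direct effect on fetal growth. Report it as the total effect on day 1 pup weight (95% interval roughly 0.11–0.29 g), alongside the litter sizes and total litter masses of about 13.5 and 23.4 g. The direct effect cannot be calculated from these summaries and may well be zero or negative. Model each dam's mean against treatment and number born, treating the estimate cautiously if litter sizes barely overlap. A cleaner test would transfer equal numbers of embryos and weigh fetuses at a fixed gestational age.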